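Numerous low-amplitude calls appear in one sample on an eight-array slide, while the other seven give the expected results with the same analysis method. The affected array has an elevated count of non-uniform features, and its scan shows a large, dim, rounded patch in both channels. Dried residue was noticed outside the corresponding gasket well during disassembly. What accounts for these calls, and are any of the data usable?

That gasket well almost certainly leaked. The residue is escaped hybridization mix, and the lost volume left an enlarged bubble that kept part of the array poorly wetted, dimming both channels. Ratios there are noisy and biased, and because neighbouring features map all over the genome, they produce scattered weak calls.

I'd fail this array and repeat the sample with fresh labelling. The other seven are usable if their QC passes, but check the adjacent arrays for signs of carryover. Rewashing or rescanning cannot restore hybridization that never happened.

To confirm, plot the probes behind the calls by slide position, or mask the patch with a generous margin and reanalyse. Most calls should disappear. If the DNA is irreplaceable, large changes supported by good features elsewhere can be followed up by qPCR or MLPA, but don't trust small calls, apparent mosaicism or a negative result.

For the repeat, use a new gasket slide, inspect its seals and seat it flat. Dispense the full volume, normally 40 µl for an Agilent eight-pack, into the centre of the well without touching the rubber. Lower the array slide level, clamp firmly by hand and check that the bubbles move freely. Compare liquid levels before opening the chamber afterwards. If another well leaks, try a different chamber and gasket lot.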